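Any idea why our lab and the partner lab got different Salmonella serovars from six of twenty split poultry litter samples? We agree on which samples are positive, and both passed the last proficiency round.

Most likely those samples contain several serovars and each lab recovered a different one, which is common with litter. In order of likelihood:

1. You picked different colonies by chance. Typing five to ten per sample, across media, reduces this.
2. Your methods favour different serovars, as tetrathionate and Rappaport-Vassiliadis broths do. Suspect this if each lab repeatedly finds its own serovar, and match broths, agars and incubation conditions.
3. The splits were uneven. Mix thoroughly, or split after pre-enrichment.
4. The serotyping differs, especially if the antigenic formulae are similar. Genome sequencing will settle that.

Start by swapping the six isolate pairs and retyping them blind. If the original calls hold, the difference is in recovery, so report both serovars. If extra picks don't reveal mixtures, try CRISPR-SeroSeq on retained enrichments.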